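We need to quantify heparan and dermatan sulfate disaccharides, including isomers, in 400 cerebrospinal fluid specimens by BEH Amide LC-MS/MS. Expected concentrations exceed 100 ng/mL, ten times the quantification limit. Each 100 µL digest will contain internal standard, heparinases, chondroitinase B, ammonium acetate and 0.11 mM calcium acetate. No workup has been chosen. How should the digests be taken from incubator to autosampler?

Sensitivity is usually the first concern with this fluid, but a tenfold margin is comfortable. More important is that a mixture designed to suit enzymes must pass hundreds of times through one column. A workup aimed only at stopping and removing protein overlooks the small solutes, whose effects may build up over a long series.

The simplest choice, heating and ultrafiltration, would leave calcium free in every vial. According to one laboratory's observation, BEH Amide separation then deteriorates quickly, presumably because of that calcium. Isomers would begin to share peak area, and concentrations could be overestimated. A mass spectrometrist's habit of avoiding nonvolatile additives would therefore put the series at risk.

Build the workup around an excess of EDTA, included to preserve the column. When digestion has finished, add 5.3 µL of 50 mM stock to each well, making 2.5 mM. Seal, heat at 95 °C for 10 minutes, and centrifuge at about 3,400 × g for 5 minutes. Spin the supernatant through a 30 kDa regenerated cellulose plate. The material matters, because polyethersulfone and polypropylene plates can shed PEG-like polymers that give intense background peaks. Finally, mix the filtrate with an equal volume of acetonitrile in glass inserts. Process calibrators and blanks identically, and track retention and isomer resolution in a pooled control until the last specimen has run.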